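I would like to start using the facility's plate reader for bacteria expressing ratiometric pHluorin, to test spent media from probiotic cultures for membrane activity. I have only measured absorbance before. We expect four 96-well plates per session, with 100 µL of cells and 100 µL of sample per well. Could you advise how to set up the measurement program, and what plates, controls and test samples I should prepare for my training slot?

Set up three top-read fluorescence measurements, exciting at about 400, 440 and 475 nm, with emission at 510 to 520 nm and bandwidths around 10 nm. Fix one gain for all three so the brightest control stays below 80% of maximum. Shake briefly and read 30 minutes after mixing, staggering plates by five minutes. Subtract blanks, then divide the 400 signal by the 475 signal. Trust that ratio only if the 440 signal, the trough between the peaks, is below the mean of the other two. Otherwise, check the pH and retest.

Bring black, flat-bottom plates and 12 mL of washed cells per plate, starting around OD600 3 in buffer at pH 6.2, so that permeabilization lowers the ratio.

For training, one plate is enough. Include triplicates of untreated cells, sterile medium, a nisin series up to 10 µg/mL, cell-free blanks and a few supernatants. Try those both untreated and adjusted to pH 6.2 with NaOH, and use adjusted ones for real runs. Even with buffered cells, acidic, lactate-rich medium can erase both peaks, mimicking or hiding membrane activity.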